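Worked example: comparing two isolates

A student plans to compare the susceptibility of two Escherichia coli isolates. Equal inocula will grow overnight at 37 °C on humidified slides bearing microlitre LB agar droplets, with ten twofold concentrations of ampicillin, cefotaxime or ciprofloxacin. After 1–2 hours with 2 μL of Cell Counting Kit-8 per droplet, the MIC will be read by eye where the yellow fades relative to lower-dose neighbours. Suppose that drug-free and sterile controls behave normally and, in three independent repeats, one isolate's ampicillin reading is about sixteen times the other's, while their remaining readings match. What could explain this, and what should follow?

First compare the difference with the precision of the method. Judging a fading colour by eye can move an endpoint by about one twofold dilution. A sixteenfold difference is four dilutions, and it appeared in three independent repeats with equal inocula and normal controls. Reading error is too small to account for it.

Next consider which drugs are affected. Increased efflux or reduced permeability would usually shift ciprofloxacin or cefotaxime as well. An extended-spectrum β-lactamase should raise the cefotaxime MIC, and strong AmpC production would tend to do so too. A narrow-spectrum β-lactamase such as TEM-1 fits well, because it hydrolyses ampicillin efficiently, has little activity against cefotaxime, and does nothing to ciprofloxacin. It is also the commonest cause of ampicillin resistance in E. coli.

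That explanation makes testable predictions. The less susceptible isolate should give a prompt nitrocefin reaction, and clavulanate should bring its ampicillin MIC down by several dilutions while barely affecting the other's. PCR and sequencing, starting with blaTEM and then blaSHV and blaOXA-1, can identify the gene. Standard broth microdilution would supply MICs suitable for comparison with clinical breakpoints.

The student should conclude that one isolate really is less susceptible to ampicillin, most probably because it produces a narrow-spectrum β-lactamase, and follow up with the nitrocefin and clavulanate tests and then PCR.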